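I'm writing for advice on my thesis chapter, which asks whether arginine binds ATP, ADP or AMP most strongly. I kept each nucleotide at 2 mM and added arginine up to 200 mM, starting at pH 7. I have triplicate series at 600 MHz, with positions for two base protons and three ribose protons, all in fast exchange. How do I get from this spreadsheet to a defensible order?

Five protons on the same nucleotide can return five apparent affinities, sometimes far enough apart to reshuffle your list. The most extreme often come from signals that move little or show hardly any curvature.

Begin with a diagnostic fit for each proton, using δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P). Here P is nucleotide concentration, L is arginine concentration, and S = P + L + Kd. Plot log Kd against the largest observed shift change, remembering that straight curves give no usable Kd.

If the big, saturating responses line up, fit a single Kd across each nucleotide's protons and rank on that. Show the separate estimates too, and use your triplicates for intervals. If those responses contradict each other, tabulate them individually. Check your reference, and remember that protons near phosphates also sense pH and metals.

Before writing that one nucleotide beats another, make sure it still does with each proton excluded in turn. Otherwise, say which proton decides it. Seek confirmation outside NMR, because pooling lacks validation for systems like yours.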